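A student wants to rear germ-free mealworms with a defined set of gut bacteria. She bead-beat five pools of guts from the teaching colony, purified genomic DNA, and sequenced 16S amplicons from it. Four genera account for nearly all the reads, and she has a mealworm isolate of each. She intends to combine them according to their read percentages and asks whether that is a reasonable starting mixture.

**1. When are read percentages especially risky as a recipe?**

They are risky when they come from RNA, which can inflate or change the leading taxon. The resulting mixture can be worse than no bacteria.

**2. Does that apply here?**

No. She sequenced DNA, which is the appropriate default.

**3. How should she proceed?**

She should mix as planned, dividing each genus's mean abundance by the four-genus total and combining equally dense viable suspensions in those shares. Because findings vary among laboratories, she should check survival and weight against naturally colonized and germ-free mealworms.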